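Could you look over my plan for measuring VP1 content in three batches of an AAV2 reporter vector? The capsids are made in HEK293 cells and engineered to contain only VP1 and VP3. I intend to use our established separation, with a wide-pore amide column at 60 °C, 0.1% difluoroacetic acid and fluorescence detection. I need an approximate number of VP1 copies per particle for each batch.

The usual practice is to integrate peaks from a hot column, and its weakness with ordinary AAV2 is that VP1 overlaps VP2. Some VP1 fluorescence is then booked as VP2, cutting their ratio by about half at 60 °C. That is why capsids containing both are run near 25 °C when each must be measured.

Your capsids have no VP2, so there is no such peak to take VP1's signal. The split between VP3 and the later-eluting protein is little affected by the heat, and that split is all you need.

Inject each batch in triplicate with your existing gradient, exciting at 280 nm and collecting emission at 348 nm. Integrate VP3, any small capsid peak just behind it, and VP1, using the same boundary rules throughout. Multiply VP1's fraction of the summed area by 60. Give the mean and spread for each batch, describing the values as apparent copies unless you calibrate the response.

Go ahead at 60 °C as you planned.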